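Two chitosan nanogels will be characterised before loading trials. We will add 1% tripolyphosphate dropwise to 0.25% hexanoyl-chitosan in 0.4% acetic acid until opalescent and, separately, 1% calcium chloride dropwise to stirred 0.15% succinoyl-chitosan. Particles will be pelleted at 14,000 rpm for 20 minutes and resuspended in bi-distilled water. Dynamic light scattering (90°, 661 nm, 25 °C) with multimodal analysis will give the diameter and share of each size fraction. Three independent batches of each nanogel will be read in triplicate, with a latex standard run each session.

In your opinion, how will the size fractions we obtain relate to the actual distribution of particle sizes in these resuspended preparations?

The obvious reading is that each reported fraction is a real population of particles, with its share telling you how common that population is.

However, dynamic light scattering does not size particles individually. It records one correlation curve from all of them, and the software finds a distribution that fits. Quite different distributions fit almost equally well, so a broad continuum can be split into separate peaks, while real populations within roughly threefold in diameter can merge. The signal also heavily favours large particles. For sizes well below the wavelength, scattering rises with the sixth power of diameter, so doubling the diameter gives about 64 times the signal.

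These preparations are particularly exposed to both effects. Dropwise ionic gelation usually gives broad distributions, and pelleting followed by resuspension tends to leave some clumps. A few of those could appear as a substantial large fraction. Replicates can reproduce the same fitting artefact, and uniform latex checks the instrument without testing its ability to resolve a mixture. Converting to number percentages inherits the fitting errors.

The fractions therefore cannot be taken as the actual distribution. They will give an approximate hydrodynamic size range, with large particles overrepresented and peaks that may not correspond to distinct populations. Report the Z-average and polydispersity index, label the shares as intensity-weighted, and use nanoparticle tracking or electron microscopy, allowing for shrinkage on drying, before claiming separate size classes.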